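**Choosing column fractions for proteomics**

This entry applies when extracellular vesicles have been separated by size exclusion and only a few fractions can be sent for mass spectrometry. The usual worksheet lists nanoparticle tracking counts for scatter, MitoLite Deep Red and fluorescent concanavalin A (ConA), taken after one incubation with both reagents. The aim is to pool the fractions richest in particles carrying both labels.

Ranking straight from the worksheet could discard your best fractions. ConA can almost erase MitoLite detection during a shared incubation, despite their separate targets.

1. Restain fresh aliquots with individually titrated dyes, because the old counts cannot reveal what was missed.
2. Give 10 µL of vesicles (about 1 × 10¹⁰/mL in PBS) 1 µL of MitoLite working solution first, so that labeling begins without ConA. Allow a provisional hour in darkness at room temperature.
3. Add 1 µL of ConA working solution without washing. At about two hours overall, dilute to 1 mL with PBS for tracking.
4. Run matched single stains, because interference can persist and this procedure has had little validation. For each channel, divide the dual stain's fluorescent-to-scatter ratio by the single stain's ratio.
5. If that value falls below one by more than replicate variation, extend the first incubation or reduce ConA, since uneven losses could reorder the fractions.
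6. Rank by double-positive concentration only after this check, because pooling cannot be undone.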